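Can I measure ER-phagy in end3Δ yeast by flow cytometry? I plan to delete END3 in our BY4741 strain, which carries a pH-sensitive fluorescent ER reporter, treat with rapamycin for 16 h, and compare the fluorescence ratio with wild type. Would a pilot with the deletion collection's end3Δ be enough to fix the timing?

Each ratio comes from a cell that has spent the night in rapamycin, and it reflects ER-phagy only if that cell is alive. Fresh end3Δ cells become too damaged to analyze by 16 h. The collection strain looks much healthier, possibly through an acquired suppressor, so it is a poor guide to timing. That contrast rests on uncounted observations with one collection strain, so measure survival yourself.

Make two independent knockouts, and count dead cells alongside the parent after 3 and 16 h in 200 ng/mL rapamycin. Gating away a mostly dead culture would leave only unusual survivors.

If the knockouts live, run your cytometry. If they die, move to the microscope and deplete End3 and Pan1 together with auxin degrons. Give 250 μM IAA for 90 min, add rapamycin, and score Atg40-Atg11 colocalization at 3 h. Include vehicle, pre-rapamycin and IAA-treated wild-type controls. This reports an early step rather than degradation. Accept the result if colocalization rises in the controls and the depleted cells are alive.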